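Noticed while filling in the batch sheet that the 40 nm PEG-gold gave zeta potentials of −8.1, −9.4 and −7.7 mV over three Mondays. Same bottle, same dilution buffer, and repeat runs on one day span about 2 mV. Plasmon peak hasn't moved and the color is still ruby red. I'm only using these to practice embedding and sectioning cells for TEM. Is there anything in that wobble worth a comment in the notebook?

No, that is ordinary measurement scatter. Your three values span 1.7 mV, which is within the roughly 2 mV you see on a single day, and they show no trend. A mildly negative reading is typical of PEG-gold, whose stability comes mainly from the polymer layer. The unchanged plasmon peak and ruby color also indicate that it remains well dispersed.

One line will do: "Zeta potential −8.4 ± 0.9 mV (mean ± SD, three weekly measurements), within same-day repeatability; plasmon peak and color unchanged." Add the buffer and pH if they aren't already on the sheet.

Go ahead with the embedding. Cells take up PEGylated gold rather poorly, and a 70 nm section samples very little of each cell, so expect some empty sections. An overnight incubation improves your odds, and viewing one grid without post-staining makes gold in endosomes easier to spot, with no lead precipitate to confuse it with.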